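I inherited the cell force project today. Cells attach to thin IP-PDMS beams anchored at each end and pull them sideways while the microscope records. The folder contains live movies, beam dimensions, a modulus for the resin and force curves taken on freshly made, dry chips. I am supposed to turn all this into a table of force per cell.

Beams like these can lose about five-sixths of their stiffness simply by being submerged, and then barely change with warming or two days in medium. I therefore need sideways AFM curves at midspan in liquid, giving k for F = kδ, where δ is the live deflection. Dividing the dry value by six is only a placeholder, as that ratio rests on one design.

Could I use the modulus instead? No, because wet beams can be three to eight times stiffer than tension-free calculations suggest. I will keep my wet measurement unscaled.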